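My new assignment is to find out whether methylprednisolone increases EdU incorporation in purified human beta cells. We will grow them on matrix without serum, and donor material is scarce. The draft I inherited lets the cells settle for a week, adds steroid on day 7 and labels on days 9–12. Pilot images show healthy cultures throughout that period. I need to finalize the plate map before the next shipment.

I should add a day 1 start alongside the delayed one. Adult rat beta cells cultured this way can lose their glucocorticoid response by day 6 while staying viable. That is unestablished in human cells, so I will check within each donor.

I will treat on days 1–6 or 7–12, renewing every three days, with EdU for the final 72 hours and age-matched vehicles. A response only after early dosing would show that timing matters. A negative from day 7 alone would be inconclusive, however healthy the cells look.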